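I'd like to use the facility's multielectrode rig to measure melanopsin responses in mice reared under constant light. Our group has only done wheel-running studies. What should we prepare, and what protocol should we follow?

I'd record from isolated retinas with rod and cone signaling blocked, comparing constant-light mice with age-matched 12:12 controls. Ask the facility for dissection training and practice on three or four ordinary mice first, since tissue health is the main hurdle. Confirm that they have heated perfusion and a calibrated 480 nm source, and that your animal approval covers the work.

Use pigmented mice such as C57BL/6J, because constant light damages albino retinas. Start with six to eight per group from several litters, and measure light at cage level. Your wheels will help: collect at a matched circadian time, using activity onset, and note arrhythmic animals. Dark-adapt both groups identically for one to two hours, as prolonged darkness may begin reversing the effect.

Dissect under dim red or infrared light in bicarbonate-buffered Ames' medium bubbled with 95% oxygen and 5% carbon dioxide. Remove the vitreous thoroughly, mount a consistent retinal region ganglion cells down, and perfuse at 4 to 6 mL/min and 32 to 34 °C. Wait an hour, then check health with dim flashes.

Add 100 µM L-AP4, 40 µM DNQX and 50 µM D-AP5 for 20 minutes, and confirm that fast responses disappear. Give 30 second steps from 10¹¹ to 10¹⁵ photons/cm²/s in ascending order, at least five minutes apart. Expect a small minority of units to respond, with slow onset and firing that outlasts the light. If fast responses persist, check the drugs, especially that you have L-AP4 rather than the half-strength DL mixture.

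Blockade probably favors M1 cells and can miss most others. If the rig can mix spectra, add a test before the drugs: interleave 10 second melanopsin-high and melanopsin-low steps, cone-matched (easier in red-cone knock-ins) and both saturating rods. Require extra late firing to the high spectrum without a matching onset difference. Count cells passing either test as putative melanopsin cells, since the two find largely separate populations. This may not hold in every lab, so check it in melanopsin knockouts first.

Compare threshold, latency, peak rate and persistence under blockade, sorting spikes blind to group and treating the mouse as the replicate. Constant light can lower melanopsin expression, so fix the other eye for staining to help interpret any drop in responders. To separate lasting developmental changes from recent light exposure, add a group returned to 12:12 for two weeks or more.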